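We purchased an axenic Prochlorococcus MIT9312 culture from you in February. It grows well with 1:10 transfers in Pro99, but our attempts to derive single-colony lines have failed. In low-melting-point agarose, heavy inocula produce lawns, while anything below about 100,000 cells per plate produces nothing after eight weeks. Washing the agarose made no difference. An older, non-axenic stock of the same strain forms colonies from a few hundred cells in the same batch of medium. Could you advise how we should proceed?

The most likely cause is hydrogen peroxide in the medium. Prochlorococcus lacks catalase, so sparse axenic cells die, whereas dense inocula protect themselves and your older stock is protected by its bacteria.

We suggest adding fresh, filter-sterilised sodium pyruvate at 1 to 5 mM to Pro99 with about 0.3% agarose. Pour-plate 100 to 10,000 exponential-phase cells at about 28°C, include plates without pyruvate, and keep them humid in dim light for six to eight weeks. Pick into small volumes containing pyruvate, then retest purity.

If that fails, try dilution to extinction in liquid Pro99 with pyruvate. Plating with a helper such as Alteromonas EZ55 also works well, although you would need to remove it afterwards. To keep it separate, embed it in the agarose and dry drops of diluted culture onto an overlaid 0.2 µm filter, which allows chemical exchange. MIT9312 may grow only at high density on filters, so test a dilution series with several helpers, including one from your older stock.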